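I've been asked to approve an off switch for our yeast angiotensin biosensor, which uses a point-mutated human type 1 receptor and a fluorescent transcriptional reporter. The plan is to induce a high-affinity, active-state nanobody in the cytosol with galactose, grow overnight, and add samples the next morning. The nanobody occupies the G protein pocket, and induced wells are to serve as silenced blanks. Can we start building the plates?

What makes me pause is the overnight growth. The intended blocker will be there throughout the making and delivery of its target. Something that holds a poorly delivered protein in a stable shape may help more copies arrive, even while hindering each one. The net effect then depends on which change is larger.

Human receptors often reach the yeast surface inefficiently, so there is room for such a gain here. My silenced blanks could be the brightest wells on the plate, and subtracting them would turn real responses negative. A check without agonist wouldn't warn me.

For this receptor, active-state nanobodies can raise the stimulated signal about twofold, and an affinity-matured one more than tenfold, while basal output stays put. Chaperoning is the likely explanation, though the support is correlative. An active-state nanobody against the adenosine A2A receptor does shut signaling down, so the pocket alone can't tell me what I've been handed.

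I'll hold the plates and titrate agonist against this nanobody and an irrelevant one, using the same vector and galactose schedule. I'll subtract background and calculate their ratio at zero and maximal agonist. Only reproducible suppression to near background will qualify it as a switch. Otherwise I'll make the blanks from a matched strain without receptor.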